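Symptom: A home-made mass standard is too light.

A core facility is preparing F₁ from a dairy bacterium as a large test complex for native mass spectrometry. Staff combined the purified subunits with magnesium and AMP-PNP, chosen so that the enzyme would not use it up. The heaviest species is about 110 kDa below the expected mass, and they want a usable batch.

The usual response is to retune the instrument, but that leaves the nucleotide untested. AMP-PNP can leave F₁ without its third αβ pair even when ADP or ATPγS gives complete rings. Reassemble side by side with ATP, ADP, ATPγS, AMP-PNP and no nucleotide, using 2 mM each of nucleotide and MgCl₂ and keeping both present during measurement. Once ATP shows α₃β₃γε, hold the settings fixed and choose a nucleotide that also gives that mass. Experience elsewhere is mixed, so confirm the outcome for your enzyme before scaling up.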